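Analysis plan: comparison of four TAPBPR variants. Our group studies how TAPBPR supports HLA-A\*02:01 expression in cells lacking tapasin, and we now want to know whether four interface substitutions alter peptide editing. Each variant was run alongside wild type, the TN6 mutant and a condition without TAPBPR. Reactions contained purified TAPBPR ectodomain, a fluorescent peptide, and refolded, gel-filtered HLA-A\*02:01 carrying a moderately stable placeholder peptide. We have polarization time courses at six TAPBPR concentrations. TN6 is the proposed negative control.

TN6 will serve as the negative control, as proposed. It becomes misleading when full-length TAPBPR is overexpressed in tapasin-knockout cells and the readout is surface HLA-A\*02:01. There, the native transmembrane domain and tail keep it largely in the ER and Golgi, and TN6 still rescues, probably by chaperoning nascent MHC-I. Such experiments need an anchor that lets TAPBPR reach the surface before rescue can stand in for editing.

Our reactions contain purified, already folded MHC-I, which TN6 fails to bind. No nascent molecules are present, so the standard analysis applies.

1. We will confirm that loading without TAPBPR is slow and that TN6 stays near this background.
2. We will fit each time course to a single exponential to obtain an apparent rate.
3. We will plot apparent rate against TAPBPR concentration and fit the slope over the linear range.
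4. We will report each variant's slope divided by the wild-type slope, with its uncertainty.

A ratio reliably above one will be read as faster exchange for this allotype and peptide pair.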